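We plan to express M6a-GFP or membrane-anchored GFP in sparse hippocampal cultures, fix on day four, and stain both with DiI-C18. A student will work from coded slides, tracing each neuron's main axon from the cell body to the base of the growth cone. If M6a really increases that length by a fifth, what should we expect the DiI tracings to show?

Observer bias is the obvious concern, but your coded slides deal with it.

You are also trusting one label to report on two kinds of cell. That goes wrong when the target takes a form the label misses, as when a PCR screen overlooks members of a Listeria clone that lack its marker gene. M6a does create such a form: very thin membrane tubules, which DiI can fill so poorly that they seem fewer and shorter than they are.

For that to affect you, however, the tubules would have to be part of the length you trace. Yours runs along the axon shaft and stops at the base of the growth cone, and labelling axons in fixed neurons is a textbook use of DiI. Expect an increase of about a fifth, within sampling error, and stain and trace as planned.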